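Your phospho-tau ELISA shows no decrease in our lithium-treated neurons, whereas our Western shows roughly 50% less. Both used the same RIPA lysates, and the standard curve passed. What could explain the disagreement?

My best bet is that the two antibodies see different phosphorylation sites. Lithium inhibits GSK3, and tau sites respond unequally, so Ser396/404 can fall while another site barely moves. Compare your antibody's epitope with the ELISA's. If they differ, both results may be right, and blotting the same lysates for the ELISA's site should settle it.

If the sites match, suspect ELISA saturation or RIPA interference, since a good standard curve doesn't show that the lysates behave. Run one control and one treated lysate through four twofold dilutions, starting around 1:10, with RIPA matched across samples and standards. Dilution-corrected values should agree within about 20%, and spiked standard should recover at 80 to 120%. If the decrease appears on dilution, rerun everything in that range.

Check normalisation too, because phospho-tau per total tau and per microgram of protein can disagree if lithium changes tau abundance. Use total tau for both. The Western could also be exaggerating the drop, so load 25%, 50% and 100% of a control beside the treated sample, and quantify all the tau bands, since dephosphorylated tau runs faster.

If they still disagree, test lambda phosphatase-treated lysate, prepared without phosphatase inhibitors, in both assays. Trust the one whose signal disappears, as nonspecific background can hide a real decrease. If both disappear and the epitope spans two sites, the ELISA may still be counting tau that has lost only one phosphate. Check by competing each antibody with singly and doubly phosphorylated peptides.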